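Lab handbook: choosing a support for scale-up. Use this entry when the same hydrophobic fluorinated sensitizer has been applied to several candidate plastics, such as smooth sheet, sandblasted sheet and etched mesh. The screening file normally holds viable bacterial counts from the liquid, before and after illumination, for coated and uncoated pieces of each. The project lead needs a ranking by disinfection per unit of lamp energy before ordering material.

1. Add dark runs for every coated and uncoated candidate. Coating can almost erase the cell loss caused by rough plastic. Subtracting uncoated values would therefore penalize supports that were stickiest before coating and could reverse the ranking.
2. Match packing, aeration, temperature and timing, with triplicates throughout, so differences reflect surface and light.
3. Convert counts to L = log10(before / after), because independent losses add on this scale.
4. Compute E = (coated lit L − coated dark L) − (uncoated lit L − uncoated dark L). Each surface supplies its own background, and the last term removes lamp damage.
5. Where coated dark loss is negligible and the uncoated runs agree, accept the full reduction. Record uncoated loss separately, since it no longer applies.
6. Where coated dark loss is substantial, recover and plate attached cells and compare total survivors. Evidence for reduced adhesion is narrow, so check every material.
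7. Divide E by lamp energy and rank at equal volume and exposure time, treating candidates within replicate scatter as tied.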